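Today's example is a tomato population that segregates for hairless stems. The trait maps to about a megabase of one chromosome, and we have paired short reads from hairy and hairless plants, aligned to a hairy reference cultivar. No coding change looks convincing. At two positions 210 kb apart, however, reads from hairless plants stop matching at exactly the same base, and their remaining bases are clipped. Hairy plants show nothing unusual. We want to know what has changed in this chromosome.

You will be tempted to join those positions into a rearrangement. But suppose hairless plants carry DNA that the reference lacks. If it contains a short repeat, the aligner can park its reads on another copy and clip them where the resemblance ends. That happens at a fixed base, and only in carriers, although the site itself is intact.

So begin by listing every cluster in the whole interval, with mate and supplementary alignment positions. These are candidate sites, and you draw no breakpoints yet.

Second, search the aligned and clipped parts against the genome. Shared repeats, short matches and tails that match nothing are warnings.

Third, and this is what locates the variant, amplify across each site separately by long-range PCR and sequence the products with long reads. Put primers in cleanly aligned flanks and allow for unexpectedly long products. Compare homozygotes of both kinds, because a short allele can outcompete a long one. Where hairless plants match the reference, the site is probably intact.

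Fourth, build a consensus of the new allele, correct it with short reads, and splice it into the reference where its flanks belong. Adjust the junctions until carrier reads cross unclipped.

Fifth comes the decisive check. Remap every plant and revisit every site. All the clusters should vanish, including distant ones, and noncarriers should now show a deletion. Survivors suggest faulty assembly or another variant.

Sixth, genotype from depth and junction reads, watching for intermediate lengths, and see whether that genotype absorbs the association as a covariate. Causality still requires functional tests.

Finally, examine wild relatives before saying "insertion", since the reference may have lost ancestral DNA.

Many clusters are true breakpoints. The evidence for this artefact is too narrow to say how common it is, so test your own sites.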